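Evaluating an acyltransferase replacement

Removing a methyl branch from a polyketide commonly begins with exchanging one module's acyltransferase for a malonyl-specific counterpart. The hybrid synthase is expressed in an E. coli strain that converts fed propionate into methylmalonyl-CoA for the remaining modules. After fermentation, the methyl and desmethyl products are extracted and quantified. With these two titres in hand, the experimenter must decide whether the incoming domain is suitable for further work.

It is tempting to treat the larger titre as the domain's preference. However, the two extenders do not compete on equal terms. Propionate feeding enriches methylmalonyl-CoA, while native malonyl-CoA is scarce and dwindles once growth stops. The desmethyl-to-methyl ratio approximates the module's selectivity multiplied by the ratio of malonyl-CoA to methylmalonyl-CoA, so a functional swap may yield mostly methyl product.

A fair evaluation begins by raising malonyl-CoA. Equip the host with the importer MatC and the ligase MatB from Rhizobium trifolii. At an OD600 of 0.6 in rich defined medium, cool to 18 °C and add 0.1 mM IPTG with 20 mM each of propionate and neutralized sodium malonate. After six days, compare both titres with those from controls missing the genes, the malonate or both.

Only the supplemented culture should decide suitability. Its ratio may be over a hundred times higher, and its absolute desmethyl titre should rise too. How widely that magnitude applies is uncertain. When the response is weak, measure malonyl-CoA to confirm that supplementation worked before investigating folding or gatekeeping.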